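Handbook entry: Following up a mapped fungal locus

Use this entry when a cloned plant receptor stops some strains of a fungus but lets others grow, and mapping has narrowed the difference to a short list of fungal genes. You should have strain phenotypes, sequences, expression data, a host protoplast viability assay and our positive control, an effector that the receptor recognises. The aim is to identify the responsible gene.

A quick receptor-plus-candidate screen could wrongly dismiss the causal gene. Mapping detects only variation, so it may locate a suppressor while missing a recognised effector, the trigger, that all strains share.

1. Check the trigger's position, sequence and expression. An intact, expressed copy in colonising strains suggests suppression.
2. Clone both strain types' alleles of every candidate differing in protein or expression, since small differences can matter. Omit signal peptides for intracellular recognition.
3. Measure receptor alone (B) and receptor plus trigger (D), to confirm that there is death to prevent.
4. In the first screen, test every allele both with receptor alone and with receptor plus trigger (S). Only the second combination can reveal suppression.
5. Fix the trigger dose and balance DNA with a neutral construct, so dilution cannot mimic rescue. Include receptor-free wells to expose toxicity and reporter effects.
6. Calculate rescue, (S − D)/(B − D), within each preparation, because batches vary.

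Even partial rescue indicates a suppressor if only the colonising allele gives it and neither shifts the baseline. Receptor-dependent death from only the blocked allele indicates ordinary recognition. Confirm either against the strain panel.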